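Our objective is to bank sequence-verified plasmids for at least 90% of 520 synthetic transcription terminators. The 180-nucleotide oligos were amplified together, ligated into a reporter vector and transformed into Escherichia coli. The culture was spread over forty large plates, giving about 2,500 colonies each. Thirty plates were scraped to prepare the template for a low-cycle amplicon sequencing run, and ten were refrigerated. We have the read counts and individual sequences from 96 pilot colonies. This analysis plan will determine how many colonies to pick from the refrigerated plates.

We will forecast recovery directly from the read counts. Such forecasts can be much too high when the reads describe the insert pool before cloning, because ligation, transformation and plating may then change the proportions. Our template came from about 75,000 colonies of the same transformation that we will pick from. Any such changes are already in the counts, and no cloning step separates the measurement from the picking. The ordinary sampling calculation therefore applies without a discount or another sequencing run.

1. We will assign reads to the 520 terminators and divide each count by the total assigned to obtain its frequency, p. Terminators without reads will remain in the analysis with a frequency of zero.

2. We will calculate u as the fraction of the 96 pilot colonies that gave a pure, readable sequence. We will calculate q as the fraction of those sequences that match their design exactly. One shared value of q will be used, since the pilot is too small to give a value for each design.

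3. For each candidate number of picks, N, we will compute 1 − (1 − u·p·q)^N for every terminator and average the 520 values. This is the expected fraction recovered.

4. We will select the smallest N at which the average reaches 0.90 and round up to whole 96-well plates. We will confirm that the refrigerated plates offer enough well-separated colonies and that N is well below the number scraped.

5. If no practical N reaches the target, we will pick for the well-represented terminators and order the remainder as a smaller pool.

6. We will pick in batches and plot distinct perfect terminators against colonies picked, updating the forecast if progress lags. Picking will end when 468 terminators are banked or when finding another costs more than having it remade.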